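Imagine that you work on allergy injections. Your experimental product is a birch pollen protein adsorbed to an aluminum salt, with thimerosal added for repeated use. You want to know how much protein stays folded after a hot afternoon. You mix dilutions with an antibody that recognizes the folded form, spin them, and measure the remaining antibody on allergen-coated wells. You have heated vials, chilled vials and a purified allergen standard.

Read the heated vials against chilled vials of identical composition, thimerosal included. The preservative rides along onto the plate, where it can lower the maximum signal and change the slope, apparently by affecting the coating or antibody. Against the purified standard, that could look like extra allergen. So fit a four-parameter logistic curve to the chilled series, keep its plateaus and slope for the heated series, and calculate percent remaining as 100 × chilled midpoint concentration/heated midpoint concentration. This effect is unconfirmed for allergens, so compare unheated curves with and without preservative.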